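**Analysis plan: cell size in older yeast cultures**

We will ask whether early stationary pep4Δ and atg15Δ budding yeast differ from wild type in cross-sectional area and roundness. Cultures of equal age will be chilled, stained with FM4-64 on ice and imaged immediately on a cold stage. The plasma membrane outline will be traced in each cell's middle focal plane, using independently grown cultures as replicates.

**Staining rationale.** Chase length becomes a concern when FM4-64 is used to identify vacuoles. Delivery there is reportedly slower in early stationary phase, and these two mutants lag behind wild type in at least one background. Our measurement uses dye at the cell surface. Cold suppresses endocytosis and imaging follows immediately, so the speed of transport to the vacuole has no bearing on the outlines. No chase is needed.

**Measurements.** We will segment the peripheral signal with identical settings for all strains, with genotype concealed. Cells that are out of focus or cut by the image edge will be excluded, and buds will be separated from mothers at the neck. Area will be calculated from the calibrated pixel size, and roundness will be expressed as 4π × area / perimeter².

**Comparison.** Each culture will contribute one median per measure. We will report each mutant's difference from wild type with a confidence interval based on variation between cultures. All three strains will receive the same cold stain and immediate imaging, as planned.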